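When two functions rely on one component, removing either can take the other with it.

Cells with scarce, truncated DNMT1, the enzyme that maintains DNA methylation, keep a reporter gene methylated, yet drugs can switch it on without demethylating it. The altered enzyme probably also fails to recruit other repressors.

Chelating calcium stops Clostridioides difficile spores from germinating, so a calcium signal looks essential. But chelation probably removes a trace cofactor too. Both interventions seem to reach further than intended.

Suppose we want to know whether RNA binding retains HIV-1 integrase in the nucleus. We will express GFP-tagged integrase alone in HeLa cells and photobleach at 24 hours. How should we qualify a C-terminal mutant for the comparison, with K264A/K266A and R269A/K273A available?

This plan also targets one job of a component that may have several. The C-terminal surface corresponds to DNMT1 or calcium, and its second job is binding the host protein INI1/SMARCB1. Any retention due to INI1 would be credited to RNA.

Both double mutants impair the two interactions about equally, which folding, catalysis and LEDGF-binding controls cannot reveal.

1. Purify INI1 residues 183–304.
2. Measure each C-terminal domain's binding to this fragment and to TAR RNA, below saturation, at about 100 mM NaCl.
3. Include wild type, W235F (retains both) and W235E (loses both).
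4. Accept a mutant as RNA-selective only if RNA binding falls while INI1 binding stays near wild type. Expect both candidates to fail.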